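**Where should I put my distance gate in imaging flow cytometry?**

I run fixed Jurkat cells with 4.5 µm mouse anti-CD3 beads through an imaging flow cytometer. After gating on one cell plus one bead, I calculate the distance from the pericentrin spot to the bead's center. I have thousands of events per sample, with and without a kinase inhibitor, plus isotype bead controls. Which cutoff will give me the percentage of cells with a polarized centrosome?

**Best answer**

No distance gate can give you that alone, because Jurkat cells can efficiently swallow those beads. A swallowed bead may end up next to the centrosome with no surface synapse, and your two-dimensional images cannot reliably tell inside from outside. An inhibitor that only reduced uptake could appear to block polarization. More events will not help, and isotype beads may be taken up less.

I would move this experiment to flat glass and a confocal microscope:

1. Treat glass chambers with 25 µg/ml anti-mouse IgG (one hour, 37°C).
2. Bind 1 µg/ml mouse anti-CD3 to the cells (20 minutes, on ice).
3. Let them settle in the chambers (15 minutes, 37°C), and fix with warm 4% paraformaldehyde.
4. Use phalloidin and rabbit anti-tubulin, so that your secondary ignores the anti-CD3.
5. Take stacks at about 0.2 µm intervals in random fields, and score every cell until you have at least 70 per condition.
6. Count a cell as positive when its centrosome is centered and down at the glass in both xz and yz.
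7. Derive any cutoff from cells on a non-activating adhesive coating. Give centrosome height as a fraction of cell height too, since your drug might alter spreading.

To learn whether the cytometer is still an option, fix fresh conjugates and add fluorescent anti-mouse IgG before permeabilizing. Enclosed beads will lack that label. Check for deep wrapping in actin-stained confocal stacks, and report the engulfed or wrapped fraction per treatment. This is worth doing because the evidence for Jurkat uptake is qualitative, and the resulting bias is unmeasured.

If uptake is rare, gate on confirmed surface contacts. If it is common, stay with glass, since that gate could select atypical cells. Meanwhile, call your readout proximity and say that engulfment could explain it.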